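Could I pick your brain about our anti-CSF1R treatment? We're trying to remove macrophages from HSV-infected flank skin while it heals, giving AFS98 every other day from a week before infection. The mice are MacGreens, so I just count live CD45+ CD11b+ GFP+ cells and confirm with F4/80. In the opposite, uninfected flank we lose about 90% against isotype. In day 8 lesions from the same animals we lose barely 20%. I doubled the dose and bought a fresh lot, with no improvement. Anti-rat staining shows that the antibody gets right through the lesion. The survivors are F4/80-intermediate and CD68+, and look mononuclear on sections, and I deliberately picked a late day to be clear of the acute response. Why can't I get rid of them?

Many of your survivors may not be macrophages. In virus-infected skin, Ly6G+ cells that are probably not monocyte-derived can be Csf1r-GFP+, F4/80+, CD68+ and mononuclear all at once. They can accumulate after monocytes and dominate by day 8, and AFS98 is unlikely to remove them.

Check their share in your lesions first. Add Ly6G (clone 1A8, as Gr-1 also binds Ly6C), Ly6C, CCR2, CD64, MHCII and Siglec-F. Gate singlets and exclude Ly6G+ cells and eosinophils, which are F4/80-intermediate, before recalculating depletion. It may be better than you think. If identity remains unclear, absent GFP in separate CX3CR1 reporter mice argues against monocyte origin.

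The other likely survivors are recently recruited monocytes and their progeny. A day 8 lesion is still recruiting, and AFS98 largely spares Ly6C-high monocytes, so more antibody won't help. If Ly6G-negative CCR2+ Ly6C+ cells dominate, combine AFS98 with anti-CCR2 (MC-21, typically 20 µg daily). Anti-rat responses limit it to about five days, so target days 4 to 8 and check blood monocytes.

Fall back on AFS98 in Ccr2 knockouts, and measure viral titres either way, since poorer HSV control could itself delay healing.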